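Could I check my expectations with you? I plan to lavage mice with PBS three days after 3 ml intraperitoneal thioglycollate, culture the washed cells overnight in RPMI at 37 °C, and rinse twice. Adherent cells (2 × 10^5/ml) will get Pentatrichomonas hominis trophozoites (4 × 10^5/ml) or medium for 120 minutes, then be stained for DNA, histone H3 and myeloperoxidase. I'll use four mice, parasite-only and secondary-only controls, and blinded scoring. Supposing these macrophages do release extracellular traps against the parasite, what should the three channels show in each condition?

The first thing I'd consider is whose traps you would be seeing, since thioglycollate also recruits neutrophils. Their influx peaks within the first day, however, and overnight culture and rinsing remove most of those remaining. A few percent could account for an occasional trap, but not a widespread response. Nuclear shape and F4/80 or Ly6G staining on a spare coverslip would confirm this.

Thioglycollate-loaded macrophages can also autofluoresce and bind antibodies through Fc receptors. That background is cell-associated and shouldn't mimic extracellular fibres. Your secondary-only control will show much of it, and Fc blocking will help. The trophozoites contribute their own DNA and possibly cross-reactive H3, but as compact nuclei recognisable from your parasite-only wells.

Your design should therefore work. With parasites, expect strands or webs of DNA extending from some macrophages, often around trophozoites, with H3 and patchier myeloperoxidase along the same fibres. Myeloperoxidase will probably be dimmer than in neutrophil traps, although these recently recruited cells can retain some. With medium, expect DNA and H3 in intact nuclei, weak granular cytoplasmic myeloperoxidase and only rare strands. Parasites alone should show small nuclei, variable H3, and no specific myeloperoxidase or webs. Secondary-only wells should show DNA, with just background in the antibody channels.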